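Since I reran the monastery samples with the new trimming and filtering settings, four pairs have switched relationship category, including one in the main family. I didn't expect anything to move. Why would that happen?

Most likely those four pairs were already close to a category boundary. Trimming and filtering change which SNPs are covered, so a small shift in the kinship coefficient can flip the label, especially between second degree, third degree and unrelated. If you regenerated pseudohaploid calls, the random choice of reads can do this even with identical settings.

Compare the old and new coefficients, standard errors and shared SNP counts for all pairs. Small movements in both directions suggest noise, particularly with only a few thousand shared sites. Repeating the calling with five to ten seeds under each setting will show how much movement to expect.

If most pairs shifted together, check the unrelated baseline, which can move when error rates change or individuals drop out, and recalculate it from the same people in both runs. If the switches share an individual, inspect that library. Leftover damage makes relatives look more distant and calls for more trimming, while a higher minimum length can enrich modern contamination and may need reversing.

Choose the settings that remove terminal damage while keeping the most data, and report unstable pairs as, for example, second or third degree. For the main family, check which category fits their other relatives, ages at death and uniparental markers before redrawing anything. KIN gives a useful second opinion because it reports support for competing relationships. For first-degree pairs, also check IBD segments or mismatch rates along the chromosomes, since lcMLkin can occasionally make a parent and child look like siblings even at good coverage. Parent and child share one copy throughout, whereas siblings switch between zero, one and two.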